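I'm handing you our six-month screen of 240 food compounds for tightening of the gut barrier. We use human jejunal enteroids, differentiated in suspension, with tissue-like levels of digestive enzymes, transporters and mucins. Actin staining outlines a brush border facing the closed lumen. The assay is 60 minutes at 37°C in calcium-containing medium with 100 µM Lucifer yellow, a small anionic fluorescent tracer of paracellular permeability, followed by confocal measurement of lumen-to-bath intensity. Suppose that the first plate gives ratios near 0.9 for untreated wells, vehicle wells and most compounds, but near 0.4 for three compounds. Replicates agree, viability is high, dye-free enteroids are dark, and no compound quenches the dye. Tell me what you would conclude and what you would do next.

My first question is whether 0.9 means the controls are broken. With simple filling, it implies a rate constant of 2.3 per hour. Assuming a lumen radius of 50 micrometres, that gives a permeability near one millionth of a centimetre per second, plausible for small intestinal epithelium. That sum assumes passive entry between cells, though, and one endpoint cannot establish the route. Could the dye be going through them? Lucifer yellow is an organic anion, and these enteroids have tissue-like transporter levels. Jejunal cells export organic anions through apical pumps such as BCRP and MRP2, and here the apical surface faces a closed lumen. Dye taken up from the bath could therefore be pumped inside and held there by good junctions.

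That would reverse the reading. A ratio of 0.9 could be a healthy enteroid loading, while 0.4 could mean inhibited transport, or even opened junctions letting pumped dye escape as the lumen drains. Viability, dark blanks and the quenching control would not reveal the difference. Results with this dye are mixed between laboratories, and passive filling still fits, so this is a risk to check in our own cultures.

I would hold the screen and call none of the three a tightener yet. On one plate, I would preload untreated enteroids at 37°C, wash out the bath dye, follow luminal signal for 90 minutes, then add EDTA in excess of the divalent cations. Parallel wells would load with the BCRP inhibitor Ko143. Steady retention, a sharp fall with EDTA and weaker loading under inhibition would indicate pumping into sealed lumens, and we would then screen by retention.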